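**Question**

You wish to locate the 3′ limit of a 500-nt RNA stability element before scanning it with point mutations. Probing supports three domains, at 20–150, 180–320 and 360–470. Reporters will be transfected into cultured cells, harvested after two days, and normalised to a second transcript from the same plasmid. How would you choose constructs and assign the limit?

**Model answer**

Uneven transfection is already covered by the reference transcript on the plasmid. The difficulty lies in inferring necessity by shortening something built from folded parts. Every deletion tests both the loss of one piece and the behaviour of what remains, and an intermediate can be worse than either extreme. In a yeast ribosome assembly factor, mutating half a serine cluster blocks release, whereas mutating all of it looks normal, probably because binding is weakened.

Here, a partial third domain is the intermediate. Its stranded bases might pair with an upstream core and inactivate it. The limit would then be placed too far downstream, and point mutations wasted on dispensable RNA.

Design the series to continue through failures, since adjacent inactive truncations can share one disruptive remnant and need not indicate required sequence. Spread endpoints across the element, with clusters just beyond each domain's inner edge: 355, 348 and 340, then 175, 168 and 160. Simply avoiding stems is not enough, so these whole-domain deletions matter. Measure each against full-length and no-element reporters. If activity never returns, the conventional limit stands. If it does, assign the limit from the shortest reproducibly active construct, preferably with active neighbours, and only then begin mutagenesis.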